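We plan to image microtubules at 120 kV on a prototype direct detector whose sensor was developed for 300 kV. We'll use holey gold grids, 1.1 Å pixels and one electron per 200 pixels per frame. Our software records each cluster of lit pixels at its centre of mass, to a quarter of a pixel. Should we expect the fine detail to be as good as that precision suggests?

Overlapping hits are the usual concern, but your frames are sparse enough to make them rare. I'd look instead at using the average position of a signal as its origin. When a signal trails off to one side, the average follows it, however many decimal places you keep.

Your slower electrons may often leave broad clusters with faint tails, probably from backscattering. I therefore suspect that you'll get weaker fine detail than you expect, and be tempted to blame lattice disorder.

For events of five or more pixels at 120 kV, the brightest pixel clearly beats the centre of mass. Better still is to divide the single count evenly, giving 1/N to each of the N pixels, while keeping centroids for smaller events. That ranking rests on one detector model, so save raw frames from your prototype. Reconstruct each event size with equal counts and identical particles and alignments, set the cutoff where half-map agreement falls sharply, and compare the three rules above it.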